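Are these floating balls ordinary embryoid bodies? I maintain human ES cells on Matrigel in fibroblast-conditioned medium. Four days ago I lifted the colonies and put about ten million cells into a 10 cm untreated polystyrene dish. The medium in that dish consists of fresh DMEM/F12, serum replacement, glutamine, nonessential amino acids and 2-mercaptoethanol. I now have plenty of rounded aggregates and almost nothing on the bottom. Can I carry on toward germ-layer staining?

Yes, treat them as embryoid bodies and carry on.

The time to doubt that an untreated dish will keep human ES cells floating is when they are seeded sparsely in fibroblast-conditioned medium with continuous 10 µM Y-27632. Inhibiting ROCK weakens their myosin II-dependent junctions, and in that medium it also lets them settle on bare polystyrene. They then self-renew mostly as separate, attached cells.

Your recipe contains no ROCK inhibitor, so that cause is absent. The conditioned medium you used for maintenance does not change this. Cells with working junctions, placed at high density in fresh medium over untreated plastic, should stick to one another and float, just as yours have.

Feed about every two days by letting the aggregates settle in a tube, removing the spent medium and returning them gently with a wide-bore pipette. At the time your differentiation protocol specifies, plate them on gelatin for outgrowth or fix them for sectioning. Then stain for ectoderm, mesoderm and endoderm markers with your normal controls.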